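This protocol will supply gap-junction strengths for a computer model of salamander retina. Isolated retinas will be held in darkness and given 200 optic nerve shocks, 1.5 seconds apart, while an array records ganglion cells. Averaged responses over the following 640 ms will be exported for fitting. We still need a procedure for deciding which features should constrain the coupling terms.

Overlap between trials is unlikely, since the interval comfortably exceeds responses lasting hundreds of milliseconds.

The risk lies in fitting a connection to an artificially provoked signal. If the provocation also alters the units, a model with no term for that will absorb the alteration into its connections.

Here, fitting the early excitation could make coupling much too strong. That phase withstands gap-junction blockade, unlike most later suppression, and may partly reflect intrinsic excitability changed by the shock. Absent antidromic spikes and negative bath controls cannot certify it as a network response. Qualify each phase before fitting it:

1. Keep cells firing above 1 Hz, and compare early and late bins with the 320 ms preceding the shock.
2. Repeat on those cells in 100 µM meclofenamic acid, checking that suppression disappears.
3. Separately apply 100 µM picrotoxin with 1 µM strychnine.
4. Fit suppression that is sensitive to both treatments as a coupled inhibitory pathway, and exclude excitation that survives meclofenamic acid from the coupling fit.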